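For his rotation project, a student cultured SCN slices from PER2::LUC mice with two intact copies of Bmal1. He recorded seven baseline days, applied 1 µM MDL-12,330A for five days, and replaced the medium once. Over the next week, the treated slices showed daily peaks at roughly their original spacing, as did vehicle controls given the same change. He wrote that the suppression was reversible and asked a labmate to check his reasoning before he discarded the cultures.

His conclusion is sound, and he can end the recording. The case that calls for more work is a Bmal1-null slice coming out of prolonged MDL-12,330A or H-89. Such tissue relies on intercellular coupling for its rhythm and generally restarts only after a second medium change, so stopping at one understates its recovery. His mice have intact Bmal1. Wild-type slices recover right after the first change, which is what his traces show, and a further washout would add nothing to this claim.

He should finish with the ordinary analysis. That means subtracting the slow drift, measuring peak-to-peak intervals before treatment and after removal, and comparing the two within each slice. Intervals near 24 hours, varying by about an hour, are expected. A full week of peaks also excludes a passing response to fresh medium.

The write-up should give the dose, the exposure time, the vehicle comparison, and the fraction of slices that resumed cycling. It can state plainly that, in wild-type SCN, rhythms returned after one washout.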